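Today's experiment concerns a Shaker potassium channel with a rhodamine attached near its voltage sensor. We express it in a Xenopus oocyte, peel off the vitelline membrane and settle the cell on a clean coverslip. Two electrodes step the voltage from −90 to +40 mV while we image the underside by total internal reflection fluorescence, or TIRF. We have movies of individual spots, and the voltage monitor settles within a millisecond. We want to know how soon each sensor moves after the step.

Notice that the membrane we are watching is pressed against glass. Its charging current must squeeze through a few nanometres of saline, so its voltage lags, whatever the monitor says. Sensors will look slow, and brief steps will fall short.

The charging time is roughly ρCa²/(6h). Take resistivity ρ as 0.8 Ω·m, capacitance C as 0.01 F/m² and contact radius a as 200 µm. A gap h of 5 nm gives about 10 ms, while 50 nm gives about 1 ms. Folds lengthen both.

So we must hold the membrane off the glass on a hydrated, conducting cushion, within the roughly 100 nm evanescent field. Albumin reduces sticking but adds only a few nanometres. Use high-molecular-weight polyethylenimine, PEI. You know polycations as adhesives, yet this one works as a cushion.

First, clean the coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. You need training, a fume hood and protective equipment. Keep organics away and never seal it. Rinse the glass copiously and store it underwater.

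Just before use, dry one under nitrogen and add a cured silicone chamber. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4. Apply PEI of molecular weight about 750,000 in this saline for 30 minutes, at about 8.6 mg/mL, which takes the nominal 200 mM as monomer units. Rinse extensively with saline and leave the chamber full. Shrink the oocyte hypertonically, peel it and lower it in.

Then record underside responses with the fast voltage dye di-8-ANEPPS on coated and bare glass. Unless charging is several times faster than your fastest transition, adjust the coating or reduce the contact. Confirm that single spots remain visible and average to the macroscopic response. Cushion thickness and submillisecond clamping are unestablished, so verify fast kinetics by cut-open voltage-clamp fluorimetry.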